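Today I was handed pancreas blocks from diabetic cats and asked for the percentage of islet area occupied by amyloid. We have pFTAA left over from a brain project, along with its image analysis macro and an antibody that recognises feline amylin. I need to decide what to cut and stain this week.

I should confirm that pFTAA labels independently identified islet amyloid before running the macro. It can miss real amyloid: F198S prion cores in cerebellum may stay dark while their rims, probably amyloid-β, glow, although A117V plaques stain. That limited evidence cannot predict cat pancreas.

I'll stain neighbouring sections with thioflavin S, amylin antibody and pFTAA, alongside a pFTAA-positive control, and score deposit centres and margins separately. If pFTAA misses thioflavin-positive, amylin-positive extracellular deposits, I'll use thioflavin S. My result will be 100 × confirmed amyloid area / sampled islet area.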